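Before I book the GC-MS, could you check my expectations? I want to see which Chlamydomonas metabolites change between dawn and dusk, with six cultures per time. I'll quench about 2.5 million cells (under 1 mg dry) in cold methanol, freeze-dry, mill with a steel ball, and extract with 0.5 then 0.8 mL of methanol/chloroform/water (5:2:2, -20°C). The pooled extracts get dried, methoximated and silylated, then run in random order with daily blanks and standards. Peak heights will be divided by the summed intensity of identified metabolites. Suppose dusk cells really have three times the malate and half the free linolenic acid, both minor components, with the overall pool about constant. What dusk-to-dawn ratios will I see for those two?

Let's start with how much material the solvent has to handle. We have roughly 0.1 to 0.2 mg of dry cells in 1.3 mL, a several-thousandfold excess of solvent. With around half a microlitre of cell volume and malate near millimolar, we have roughly tens to hundreds of nanograms of malate, and free linolenic acid is plausibly below a microgram. Both are far below their solubility limits, and the 5:2:2 mixture is used as a single phase, so we discard no layer.

Could the solvent favour one class of compound? It will, so peak heights won't tell us how much malate there is relative to linolenic acid. But we compare each compound with itself. If we recover 60% of malate at both times, threefold stays threefold. Recovery would have to fall threefold at dusk to hide that change, or double to hide the linolenic acid change, which is implausible with milled cells extracted twice.

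Next we ask whether the reagent runs out. A typical 50 µL of silylating reagent supplies roughly 250 µmol, against a few micromoles of reactive groups at most in a properly dried extract. Extra dusk starch mostly stays in the pellet, so it neither consumes reagent nor enters our summed signal.

We could also generate free linolenic acid from the much larger pool in membrane lipids, where even around 1% hydrolysis could matter. Cold quenching, dry milling and extraction at -20°C all work against that, so we have little reason to expect it to dominate provided the pellets don't thaw while wet.

Finally, both compounds are minor and the overall pool is steady, so our denominator barely moves. We should see dusk-to-dawn ratios of about 3 for malate and about 0.5 for free linolenic acid. Go ahead and book the instrument.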